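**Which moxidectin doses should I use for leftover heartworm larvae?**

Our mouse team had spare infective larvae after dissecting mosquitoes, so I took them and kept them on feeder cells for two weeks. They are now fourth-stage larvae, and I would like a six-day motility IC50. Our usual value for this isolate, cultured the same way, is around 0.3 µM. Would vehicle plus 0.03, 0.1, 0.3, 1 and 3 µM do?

**Best answer:** Yes, that range is suitable. You would need to go two to three logs above your usual IC50 if the larvae had developed inside mice, since those can be much less sensitive than stunted cultured ones. Yours went straight from mosquitoes onto feeder cells, just like the larvae behind your reference value, so centring on 0.3 µM makes sense. Match the solvent in the control, score immotility on day six and fit your normal curve, checking that the responses fall on both sides of 50%.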